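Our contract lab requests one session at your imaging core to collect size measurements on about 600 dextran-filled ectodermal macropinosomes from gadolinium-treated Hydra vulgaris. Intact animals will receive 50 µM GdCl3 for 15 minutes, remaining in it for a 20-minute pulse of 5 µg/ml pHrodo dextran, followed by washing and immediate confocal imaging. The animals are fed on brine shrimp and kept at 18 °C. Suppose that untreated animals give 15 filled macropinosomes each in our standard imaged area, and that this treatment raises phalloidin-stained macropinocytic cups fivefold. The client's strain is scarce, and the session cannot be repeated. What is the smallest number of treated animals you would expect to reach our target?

The tempting calculation multiplies your 15 macropinosomes by five, giving 75 per animal and a requirement of eight animals. That assumes the extra cups close and trap dextran as efficiently as normal ones. Phalloidin, however, shows how many cups exist at one instant, which depends on both how often they form and how long they last. Your measurement depends on how many finish during the pulse.

There is a good physical case for those numbers diverging. Gadolinium blocks stretch-activated and other calcium-permeable channels and binds anionic lipids, so it could encourage cups to form while slowing their closure or causing them to abort. Cups lasting five times longer would give your staining result with no additional vesicles. Because the animals remain in gadolinium throughout the pulse, any such effect would operate the whole time dextran is available. Some real increase in uptake is plausible, but the cup count cannot tell us its size.

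The other concerns seem smaller. pHrodo needs acidification, so the youngest vesicles may be dim, but your baseline already counts visibly filled structures, assuming it used the same labelling schedule. Feeding and the 18 °C culture are likewise built into that baseline. Fluorescence from digested shrimp lies mainly in the endoderm, which confocal sectioning should separate from your ectodermal targets.

The only measured yield of the objects you need is therefore 15 per animal, and 600 divided by 15 is 40. Scarcity argues for using fewer, but an unrepeatable session that falls short would waste every animal in it.

Plan on 40 treated animals, imaging one standard area each. That is the smallest number I would expect to reach about 600. I am fairly confident eight would fall short, but only moderately confident in 40, since gadolinium carries some risk of reducing completed uptake below the untreated level.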